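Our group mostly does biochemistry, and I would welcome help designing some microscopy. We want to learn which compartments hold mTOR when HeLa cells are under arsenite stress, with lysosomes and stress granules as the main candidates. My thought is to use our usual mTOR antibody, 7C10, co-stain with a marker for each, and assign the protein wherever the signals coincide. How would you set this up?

An immunofluorescence image forms wherever an antibody manages to bind in a fixed cell, so the pattern depends on the reagent as well as the protein. In your system that changes the answer. After arsenite treatment of HeLa cells, 7C10 decorates late endosomes and lysosomes, whereas another mTOR antibody decorates stress granules. One possible reason is that each compartment leaves different parts of mTOR exposed. With 7C10 alone, you could decide that mTOR avoids granules when the other reagent would suggest the reverse.

I would begin by selecting an antibody for each compartment, which is the choice that matters most. Match 7C10 with the lysosomal marker LAMP1. Match the granule marker TIAR with an antibody that has been reported to stain mTOR in granules, most likely Santa Cruz sc-1549-R.

Next, grow sister coverslips and process them as one batch. Withdraw serum overnight, add sodium arsenite at 500 µM for one hour, fix using 4% paraformaldehyde, and permeabilize using 0.2% Triton X-100. Both patterns are visible with this preparation.

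Then make two staining mixes. Each contains the LAMP1 and TIAR antibodies, raised in hosts you can distinguish, plus one mTOR antibody. Apply them to different coverslips, as standard secondaries cannot tell the two rabbit mTOR antibodies apart.

At the microscope, examine both compartments with both mixes. Where one antibody stains and the other does not, record the disagreement without taking the blank as evidence that the compartment lacks mTOR. Should your argument depend on the granules, an mTOR knockdown is a reasonable control, since binding to a different granule protein has not been ruled out.

Finally, present the two stainings side by side, with every localization statement naming the antibody it came from.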